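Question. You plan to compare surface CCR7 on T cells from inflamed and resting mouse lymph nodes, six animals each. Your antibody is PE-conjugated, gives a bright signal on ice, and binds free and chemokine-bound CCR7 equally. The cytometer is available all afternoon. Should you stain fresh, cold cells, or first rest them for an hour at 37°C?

Model answer. One binding site is being used to measure abundance across different environments. That misleads when a partner covers the site more in one group, making its protein seem scarce. Thus CCL19 can hide CCR7 from clone 4B12, although laboratories disagree, and users of that clone should check with paired acid and mock washes.

Such a bias requires the partner to hinder the antibody. This antibody binds regardless of chemokine, so there is nothing to uncover.

Stain the fresh cells, because warming allows recycling to change the surface level you want to measure. Include a viability dye and fluorescence-minus-one controls, and compare background-subtracted medians within matched subsets.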